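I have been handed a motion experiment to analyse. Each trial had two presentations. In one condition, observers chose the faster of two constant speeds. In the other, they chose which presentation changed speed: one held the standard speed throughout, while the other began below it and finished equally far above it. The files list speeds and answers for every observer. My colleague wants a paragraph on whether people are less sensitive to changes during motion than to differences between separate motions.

What would I need to see to get a change trial right? If the standard is V and the step runs from V − d to V + d, I could ignore the middle and pick whichever presentation finished faster. That is ordinary discrimination of a difference d. The starting speeds offer the same clue.

So my first instinct, calling 2d the threshold, would make an equally sensitive observer look twice as bad. Dividing by the initial speed would stretch it again, turning a Weber fraction of 0.25 into 0.50/0.75, or about 0.67. The main figure must show (v_end − V)/V.

I'll fit change accuracy against d and ordinary accuracy against Δ, the test speed minus V. I'll take both thresholds at one accuracy level, using either world or retinal speeds throughout, and plot d/V next to Δ/V. The whole step can go in a clearly labelled secondary analysis, but it cannot support a claim of poorer sensitivity alone.

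Next I need predictions. If each speed estimate has independent Gaussian noise σ, the ordinary task has d′ = Δ/(√2σ). Judging final speeds takes two estimates, so d′ = d/(√2σ) and d/Δ should be 1. Judging which presentation changed more takes four, so d′ = 2d/(2σ) and d/Δ should be 0.71. Even that better strategy looks 1.41 times worse on the whole step. I'll estimate d/Δ within observers, with a confidence interval, and suggest a real cost only if it lies reliably above 1.

The baseline needs checking too. I'll ask for interleaved catch trials with equal speeds but one longer, farther-travelling presentation, and test choices binomially against 50%. Favouring that presentation points to distance, and shunning it points to duration.

I should word the conclusion cautiously, because little is established about observers' actual strategies and equal thresholds won't identify one. If my colleague cares about perceiving the step itself, we need base speeds that vary enough between presentations to make start and end comparisons useless.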